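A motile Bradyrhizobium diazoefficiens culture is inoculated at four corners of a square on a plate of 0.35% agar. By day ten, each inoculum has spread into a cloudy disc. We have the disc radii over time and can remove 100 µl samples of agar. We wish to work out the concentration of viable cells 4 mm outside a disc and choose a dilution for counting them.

The edge marks where scattered light becomes noticeable against hazy agar. Writing n(x) = n₀exp(−x/L) therefore involves two unknowns: a thin layer can conceal a large n₀, and swimmers running ahead can lengthen L. Guessing both can give 10⁵ CFU/ml where roughly 10⁷ should be expected, with 10⁸ between discs.

So measure n. A volume v at total dilution d yields C = nvd colonies, hence n = C/(vd). For 0.02 ml, 20 colonies requires d = 10⁻⁴. Since these expectations rest on one strain, plate 10⁻² through 10⁻⁶ and sample several distances.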